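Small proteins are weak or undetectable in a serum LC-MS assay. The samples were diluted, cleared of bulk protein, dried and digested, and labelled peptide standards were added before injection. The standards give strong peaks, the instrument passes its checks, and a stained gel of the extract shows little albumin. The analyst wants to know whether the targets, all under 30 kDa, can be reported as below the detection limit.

Reporting them as low could mistake a preparation loss for biology. Neither a clean gel nor peptides added afterwards can reveal targets thrown away in a pellet.

If the cleanup used acetonitrile, check the diluent first. PBS or phosphate shifts small-protein precipitation to lower solvent percentages, where it overlaps with that of albumin. Other buffers are unproven and best avoided.

1. Dilute one volume of fresh serum with one volume of pure water. Omit urea, which may hinder albumin removal, as acetonitrile already causes partial unfolding.
2. Mix in three volumes of acetonitrile for 60%. At 50% more albumin survives, while 80% brings no benefit.
3. Sonicate in a 20 °C bath for 10 minutes, spin for 10 minutes at 12,000 × g, and vacuum-dry the supernatant.
4. Spike intact targets before precipitation in one tube and afterwards in another to measure the loss.

The exact window is not established for every target. Locate it by covering 45–70% in steps of five, with a gel and individual immunoblots of pellet and supernatant. Use the lowest percentage giving separation. If there is none, increase the water before reducing the solvent.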